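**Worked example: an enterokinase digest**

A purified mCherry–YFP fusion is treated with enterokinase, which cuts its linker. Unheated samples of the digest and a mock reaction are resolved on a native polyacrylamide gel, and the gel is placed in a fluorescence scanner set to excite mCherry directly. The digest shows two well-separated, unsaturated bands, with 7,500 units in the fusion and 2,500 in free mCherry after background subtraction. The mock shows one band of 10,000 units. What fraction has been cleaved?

A band ratio counts molecules correctly when precursor and product give the same signal per molecule. On an anti-mCherry Western blot, this condition can fail badly. The free protein may be under-detected somewhere in transfer, retention or antibody staining, making cleavage look several times lower than it is. Such blots call for calibration, or for confirmation with the other fragment and an assay without transfer.

Here, the bands were measured in the gel itself. No membrane or antibody was involved, and each species carries one folded mCherry. Direct excitation also means that energy transfer from YFP does not inflate the fusion's signal.

The ordinary calculation therefore applies. With product signal P and uncleaved signal U,

f = P/(P + U) = 2,500/(2,500 + 7,500) = 0.25.

The mock lane is consistent with this reading, since the precursor has lost 2,500 units and the product has gained the same amount. Report that 25% of the fusion was cleaved, as measured by in-gel fluorescence. No correction factor or additional assay is needed.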